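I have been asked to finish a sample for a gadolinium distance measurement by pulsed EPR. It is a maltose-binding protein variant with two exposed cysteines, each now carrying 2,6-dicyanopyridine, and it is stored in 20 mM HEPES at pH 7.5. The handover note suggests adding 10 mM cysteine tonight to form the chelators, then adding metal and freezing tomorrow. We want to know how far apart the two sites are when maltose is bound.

First I must raise the cysteine to 0.5 M and put in 300 mM NaCl. The note's recipe sounds reasonable by analogy with other cyanopyridine ligations, but free cysteine attacks this protein-bound group far more slowly. In plain HEPES I would probably find the nitriles untouched tomorrow, and salt alone would only get me about one of the two on each ring. Using a different spectrometer changes none of that chemistry.

So I will exchange into 50 mM Tris-HCl with that salt, and give 50 µM protein 30 minutes at 25 °C with the concentrated cysteine, adjusted to pH 7.5. I will include 10 mM TCEP so that cystine does not precipitate.

Four condensations at 104 Da apiece should put me 416 Da above the present conjugate. The salt effect is known only qualitatively, from one protein, so I want to see that mass before removing the reagents and adding gadolinium.

I should also warn the sample's owner that these tags give low modulation depths, so another tag family may serve this measurement better.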